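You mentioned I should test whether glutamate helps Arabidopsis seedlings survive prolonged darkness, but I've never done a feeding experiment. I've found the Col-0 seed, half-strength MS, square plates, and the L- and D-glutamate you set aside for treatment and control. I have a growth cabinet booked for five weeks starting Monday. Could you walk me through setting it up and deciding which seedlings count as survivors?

Pour sucrose-free half-strength MS plates (1% agar, 0.5 g/L MES, pH 5.7), since sugar masks starvation. Add filter-sterilized, pH-matched L- or D-glutamate after autoclaving, starting at 1 mM. Include unsupplemented plates, because D-glutamate may not be inert.

On Monday, sterilize seed in 20% household bleach for ten minutes, rinse five times and sow unsupplemented. Refrigerate for three days, then grow vertically for seven at 22°C under long days.

Transfer 15 seedlings per plate, with three plates per treatment and duration. Double-wrap in foil for 7, 10 or 14 days without peeking, keeping an illuminated set to check toxicity.

After seven days back in light, count seedlings with new green leaves as survivors, even if their cotyledons have bleached. Score blind, treating each plate as one replicate. You'll finish in 31 days.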